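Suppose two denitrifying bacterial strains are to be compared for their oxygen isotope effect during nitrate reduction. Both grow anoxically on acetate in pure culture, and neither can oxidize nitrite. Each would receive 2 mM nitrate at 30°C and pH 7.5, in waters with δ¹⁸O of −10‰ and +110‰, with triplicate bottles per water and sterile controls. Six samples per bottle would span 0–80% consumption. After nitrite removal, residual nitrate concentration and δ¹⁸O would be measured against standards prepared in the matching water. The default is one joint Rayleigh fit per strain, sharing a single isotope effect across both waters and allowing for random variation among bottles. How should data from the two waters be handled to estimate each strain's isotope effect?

A Rayleigh fit assumes that nitrate leaves the pool irreversibly, with constant fractionation, and that nothing else alters the oxygen of the remainder. Sharing one isotope effect across waters is therefore valid provided water oxygen has no route into the measured nitrate.

Direct exchange is the first candidate. At pH 7.5 and 30°C, nitrate exchanges oxygen with water far too slowly to matter over an incubation, and the sterile controls cover this route.

Nitrite does exchange with water, so its return to nitrate would pull the two series apart and make the apparent isotope effect depend on the water. That return requires reoxidation, however. The cultures are pure and anoxic, and neither strain oxidizes nitrite, so the label acquired by nitrite stays downstream of the pool of interest.

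Analysis offers another route. Nitrite left in a sample would carry water oxygen into the measurement, but it is removed first. Exchange during conversion of nitrate to the measured gas would also add a water signal, but standards prepared in the matching water undergo the same exchange and correct for it.

The labelled water might conceivably change the kinetics themselves. Yet a 120‰ difference only raises ¹⁸O abundance from about 0.20% to 0.22%, which is negligible for enzyme rates or growth.

Finally, the six samples from a bottle are not independent, and bottles may differ physiologically. The random bottle variation accommodates this, while 0–80% consumption gives a useful span of about 1.6 in ln f, where f is the fraction of nitrate remaining.

Both waters are thus expected to give the same slope, and the default should be kept. For each strain, fit ln(1 + δ¹⁸O/1000) against ln f jointly across all six bottles, with random bottle variation and no water-exchange term. The shared slope, multiplied by −1000, estimates the isotope effect in per mil, with normal fractionation positive.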